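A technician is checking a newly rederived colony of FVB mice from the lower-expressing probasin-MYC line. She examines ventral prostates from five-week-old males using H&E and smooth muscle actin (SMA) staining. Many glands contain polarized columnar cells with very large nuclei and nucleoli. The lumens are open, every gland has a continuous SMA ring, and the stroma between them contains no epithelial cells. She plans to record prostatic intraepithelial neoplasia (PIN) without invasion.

Question 1: Invasion is usually screened for by looking for lost muscle. When does that mislead?

Answer: It misleads once cribriform lesions develop, because they often lose nearly all SMA while keeping basal cells and staying in situ. Unsheathed glands then need keratin 5 or p63 staining, and only those that infiltrate and wholly lack basal cells count as unequivocal carcinoma.

Question 2: Does that difficulty affect these slides?

Answer: No. Every gland has an unbroken ring, so there is no muscle loss to misinterpret and no suspect border for a basal stain to settle. The open lumens and empty stroma agree with that reading. H&E and SMA are enough for her purpose.

Question 3: Should the striking nucleoli change her report?

Answer: They should not. Very large nucleoli are typical of PIN in this model, whereas the microinvasion that later buds from cribriform glands looks less atypical. PIN is expected by four weeks and microinvasion at about a year. She should record PIN without invasion in the sections examined, as planned.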